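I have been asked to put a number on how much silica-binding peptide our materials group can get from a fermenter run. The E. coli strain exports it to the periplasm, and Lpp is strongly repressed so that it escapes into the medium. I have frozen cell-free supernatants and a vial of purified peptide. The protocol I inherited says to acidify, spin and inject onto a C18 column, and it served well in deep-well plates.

Plate success won't vouch for these samples. In a fermenter, such cells shed outer membrane vesicles that probably enclose the peptide, so acid extraction can miss nearly everything. Spiking wouldn't warn me, because added peptide is already free. I'll heat untreated, unfiltered supernatant in SDS sample buffer and run dilutions on a Tricine gel beside purified standards. Micrograms in the intact band divided by microliters of original supernatant gives g/L. The evidence comes from one other peptide, so I'll run both assays and accept HPLC only if they agree across my fermentation.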